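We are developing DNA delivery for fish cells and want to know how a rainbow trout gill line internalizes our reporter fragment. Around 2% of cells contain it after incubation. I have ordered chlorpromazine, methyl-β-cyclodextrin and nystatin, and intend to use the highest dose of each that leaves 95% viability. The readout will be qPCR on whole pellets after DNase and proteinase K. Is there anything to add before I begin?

Change how you choose the doses. A 95% viability cutoff allows damaged cells to outnumber your DNA-absorbing cells, and surface digestion may miss the fragment that seeps into them.

The treated-to-control ratio is roughly r + kd/f. Here r is the share of true uptake remaining, f is 0.02, d is the fraction made leaky, and k is the DNA in a leaky cell relative to a naturally positive one. If k is 1, just 2% leakage conceals a total block.

1. Titrate each drug in the gill cells themselves, since the damaging drugs vary with cell type. Add cytochalasin D, and cover each candidate route with several compounds.
2. Supply fluorescent fragment together with an impermeant dye. Estimate d from the extra dye-positive cells and k from fragment brightness.
3. Keep doses where kd/f is far smaller than the drop you seek.
4. Run your qPCR against a genomic reference, accepting a route only when independent drugs repeatedly reduce the signal.

The equation and dye test rest on reasoning rather than validation, so check them against confocal images and positive-cell counts.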